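Dear colleague,

The inhibitor BES is meant to tell ecologists how much of a lake's methane comes from microbes called methanogens. They silence those microbes and see how far production falls. In oxygenated water, though, BES can also stimulate production, possibly through photosynthetic bacteria, so the fall understates what the methanogens make.

Heart researchers use JNJ303 to gauge a potassium current that helps end each electrical beat. It prolongs that beat in zebrafish while scarcely blocking their version of the channel. Some unidentified target is probably responsible, and the current gets undeserved credit. In both cases, a treatment's whole effect is booked to the one thing it was bought to block.

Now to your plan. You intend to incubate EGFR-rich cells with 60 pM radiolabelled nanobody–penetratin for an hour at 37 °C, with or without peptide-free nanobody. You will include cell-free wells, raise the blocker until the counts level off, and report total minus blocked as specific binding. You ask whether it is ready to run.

Your free nanobody stands where those drugs stood, EGFR is the advertised target, and attachment elsewhere on the cell is the neighbouring process. Excess nanobody can reduce a penetratin conjugate's binding even to nominally receptor-negative cells, perhaps because the nanobody contributes to nonspecific contacts. Evidence is slim, and trace receptor isn't excluded, but you risk the zebrafish error of claiming too much. You couldn't even call your figure conservative. Empty wells test only plastic, and a plateau doesn't tell you what was displaced.

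Please add a receptor-negative line first, ideally a knockout of your own, both with and without blocker. Keep cell amount, concentrations, time and temperature the same, and discount the drop you see there. If positive cells were to fall from 36% to 18% of added activity, and negative cells from 11% to 6%, you would estimate 13 specific points instead of 18. With blocked values that far apart, you should also titrate the blocker on both lines and report the corrected figure as approximate.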